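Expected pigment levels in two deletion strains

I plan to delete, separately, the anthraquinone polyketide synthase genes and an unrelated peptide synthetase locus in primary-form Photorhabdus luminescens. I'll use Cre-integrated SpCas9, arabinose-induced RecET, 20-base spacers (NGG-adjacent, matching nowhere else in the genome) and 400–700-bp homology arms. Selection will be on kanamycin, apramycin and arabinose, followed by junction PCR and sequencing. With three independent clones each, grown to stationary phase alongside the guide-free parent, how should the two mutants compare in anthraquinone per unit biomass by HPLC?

The polyketide synthase mutant should have essentially no detectable anthraquinone, while the peptide synthetase mutant should make about as much per unit biomass as the guide-free parent.

The type II polyketide synthase encoded in the ant cluster builds the carbon skeleton of these pigments. Without it, the tailoring enzymes have nothing to work on, so the whole family of anthraquinone peaks should disappear and the cultures should lose most of their orange-red colour. An unrelated peptide synthetase contributes no step to that pathway. Removing it might shift the supply of shared resources slightly, but there is no reason to expect a large change.

Could Cas9 cut a partly matching site and alter pigment through a second mutation? That would require a close match beside a suitable PAM, which is uncommon for a unique 20-base spacer in a genome of roughly 5–6 Mb. The cell would also have to survive with a mutation. In these bacteria, a break is generally either repaired accurately from a sister chromosome or lethal, and your homology arms only direct repair at the intended locus. Any rare mutation would then have to affect pigment and recur in three independent clones, so off-target cutting is not a realistic explanation for a consistent difference.

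In stationary phase, expect strong, similar anthraquinone peaks from the parent and peptide synthetase clones, and baseline at those retention times from all three polyketide synthase clones.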